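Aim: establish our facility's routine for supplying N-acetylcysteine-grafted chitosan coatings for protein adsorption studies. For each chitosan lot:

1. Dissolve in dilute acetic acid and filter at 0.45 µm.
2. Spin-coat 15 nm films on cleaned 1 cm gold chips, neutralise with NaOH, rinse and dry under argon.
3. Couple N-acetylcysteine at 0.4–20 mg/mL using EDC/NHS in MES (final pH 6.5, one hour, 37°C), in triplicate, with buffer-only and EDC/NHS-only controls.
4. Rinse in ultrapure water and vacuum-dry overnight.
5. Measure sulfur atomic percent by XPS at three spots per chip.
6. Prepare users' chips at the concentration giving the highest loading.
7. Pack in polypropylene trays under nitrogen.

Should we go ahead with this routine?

The routine depends on total sulfur tracking the amount of N-acetylcysteine attached to chitosan, so other sources of that signal matter. MES contains sulfur and can remain as a counterion to protonated amines after a water rinse. However, the controls should reveal this background, and its sulfonate peak near 168 eV is easily distinguished. Acid dissolution of the film is also a limited concern, since the coating is neutralised and the final coupling pH is 6.5.

The gold is harder to dismiss. A 15 nm chitosan film swells in water and offers little barrier to a small thiol. N-acetylcysteine can therefore reach the metal and bind directly, potentially displacing chitosan, which is held only by adsorption. At 20 mg/mL, roughly 120 mM, there is far more thiol than a monolayer requires. Neither control contains the thiol, so neither would show this effect.

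An intact film would largely hide the interface, because XPS samples roughly the top 5–10 nm. If the film thins or becomes patchy, though, gold-bound sulfur becomes visible. Choosing the highest sulfur percentage could then select a damaged coating, and users would measure protein adsorption partly on thiol-covered gold. Three spots could agree well despite such damage, since each averages over a comparatively large area.

The routine should go ahead only with a revised selection rule, involving two changes. First, rank loading from high-resolution S 2p spectra, counting thiol or disulfide near 163.5–164 eV and excluding gold-bound thiolate near 162 eV and oxidised sulfur. Second, reject any concentration at which the Au 4f signal rises clearly above the controls, indicating film loss. Thiol access to the gold is very likely. Whether it damages these films is less certain, but total sulfur alone could conceal that failure in every lot.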